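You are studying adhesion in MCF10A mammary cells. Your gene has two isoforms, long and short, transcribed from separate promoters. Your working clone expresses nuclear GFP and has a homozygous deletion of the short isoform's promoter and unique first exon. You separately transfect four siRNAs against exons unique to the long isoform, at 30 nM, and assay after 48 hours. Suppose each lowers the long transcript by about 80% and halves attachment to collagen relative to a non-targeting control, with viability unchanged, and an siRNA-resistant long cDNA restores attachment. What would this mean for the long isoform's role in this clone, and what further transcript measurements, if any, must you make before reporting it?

Your knockdown and control cells come from the same clone and share its GFP, deletion and transfection history, so those features cannot by themselves explain the difference in attachment. What does differ is the siRNA sequence, which could bring off-target effects at 30 nM. However, four separate sequences are unlikely to share an off-target phenotype, and restoration by a resistant cDNA ties the effect to the intended product. Unchanged viability argues against your simply counting fewer living cells.

With two isoforms, the natural worry is that targeting one also lowers the other or provokes a compensatory rise. That would ordinarily justify measuring the short transcript. Here, though, its promoter and unique first exon are absent from both alleles, so neither group can make it. Your siRNAs cannot change the level of a transcript that is not produced. An unusual residual RNA from the shared exons is conceivable, but nothing you describe suggests one, and the long cDNA is sufficient to reverse the defect.

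The shared background does affect how far the conclusion extends. These cells have grown without the short isoform and may rely on the long one more than parental MCF10A cells do. That would matter for a claim about the parental line, but you are asking about this clone. Likewise, the remaining attachment could reflect residual protein or other adhesion mechanisms, and you need not distinguish them to show a contribution. Slow protein turnover would tend to understate the effect at 48 hours.

You can conclude with high confidence that the long isoform promotes attachment to collagen and is needed for full attachment in this clone, which lacks the short isoform. No further transcript measurements are required before you report it.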